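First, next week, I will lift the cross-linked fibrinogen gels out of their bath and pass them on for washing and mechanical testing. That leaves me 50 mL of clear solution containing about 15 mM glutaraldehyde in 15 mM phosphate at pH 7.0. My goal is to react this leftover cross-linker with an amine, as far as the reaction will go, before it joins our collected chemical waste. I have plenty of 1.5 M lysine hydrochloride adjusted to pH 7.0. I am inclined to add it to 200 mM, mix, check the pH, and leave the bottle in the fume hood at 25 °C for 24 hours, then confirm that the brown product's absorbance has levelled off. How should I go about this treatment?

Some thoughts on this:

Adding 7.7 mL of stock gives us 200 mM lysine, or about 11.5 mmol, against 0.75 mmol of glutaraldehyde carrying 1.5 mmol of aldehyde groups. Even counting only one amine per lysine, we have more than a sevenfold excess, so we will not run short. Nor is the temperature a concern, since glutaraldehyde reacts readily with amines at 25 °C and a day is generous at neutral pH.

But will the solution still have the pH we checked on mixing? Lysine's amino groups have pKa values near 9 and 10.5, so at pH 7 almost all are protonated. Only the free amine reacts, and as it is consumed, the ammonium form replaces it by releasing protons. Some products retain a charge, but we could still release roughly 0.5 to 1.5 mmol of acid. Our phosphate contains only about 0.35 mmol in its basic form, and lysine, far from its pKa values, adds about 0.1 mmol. The pH may thus slip, by an amount that depends on which products form. What would a slower reaction cost us, though? With the gels removed, nothing in the bottle is harmed by lingering cross-linker. Only the final conversion counts, and we have both a large reserve of amine and a full day.

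Our estimates cannot prove that this margin suffices. That part rests on a small amount of experimental evidence about such mixtures. Under these conditions, anything from 100 to 200 mM lysine hydrochloride tends to arrive at the same final colour by the next day, even though the higher dose colours more slowly at first. An acid-limited reaction should go further with more amine, so this points towards the aldehyde being what runs out.

Let us keep the plan of 200 mM lysine, a pH check after mixing and 24 hours in the hood. We can confirm the plateau on diluted aliquots so that the instrument is not saturated, then send the bottle to collected waste. I expect this to work well.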